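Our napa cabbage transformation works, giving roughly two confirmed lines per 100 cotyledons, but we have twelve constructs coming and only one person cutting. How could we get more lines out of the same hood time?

I'd first move everything except cutting off that person, then test whether you're losing transformed cells during recovery. Two per hundred is respectable for napa cabbage, and ten lines per construct means about 6,000 cotyledons, so saved handling is the surest gain.

Have someone else pour, sow, label and do transfers. Stagger sowings so seedlings are always four to five days old, cut several at once with frequent blade changes, and inoculate in batches. Run one or two constructs per session to avoid mix-ups. Try hypocotyl segments from the same seedlings too, since they cut quickly in bundles, though they may regenerate less well.

Next, split routine batches between your standard method and one change, using a GUS or fluorescent reporter. Infection suppresses regeneration, so start with 50 µM tenoxicam in the germination medium, against a solvent control. It dampens plant defences and can give modestly more shoots without extra cutting, though more independent lines aren't assured. Leave it out of later media, where it doesn't seem to help.

Score expressing sectors at two to three weeks and shoots at four, because line counts at 2% are too noisy for small comparisons. With few sectors, try 100–200 µM acetosyringone and three days of co-cultivation at 22 °C. With browning, drop the OD600 to 0.1–0.2. With sectors but no shoots, delay selection for a week and compare 2, 4 and 8 mg/L silver nitrate. Also test higher NAA on inoculated explants with cytokinin held constant, since infection can raise the optimum.

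If regeneration remains limiting, a more responsive cultivar is the next move, where the project allows. GRF-GIF regulators may help, but mean extra vector work.

Genotype shoots early and stop each construct once it has enough lines. For knockouts, three to five well-edited ones often suffice.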